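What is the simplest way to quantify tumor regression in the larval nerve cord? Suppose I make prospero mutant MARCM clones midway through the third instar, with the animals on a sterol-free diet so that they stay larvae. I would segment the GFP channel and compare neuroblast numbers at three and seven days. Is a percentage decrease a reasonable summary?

That percentage could report regression where growth has merely stopped. Week-old clones under these conditions look quiescent, and many of their neuroblasts keep Miranda while losing GFP. Your segmentation therefore gives only a minimum.

Add anti-Miranda at both ages and examine that channel unmasked. Look for clusters containing GFP-negative cells, and compare uninduced siblings of the same age and diet, because normal old neuroblasts look similar. If those siblings also show clusters, confirm membership with an independent marker. Call it regression only when the clones lose Miranda-positive cells as well.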